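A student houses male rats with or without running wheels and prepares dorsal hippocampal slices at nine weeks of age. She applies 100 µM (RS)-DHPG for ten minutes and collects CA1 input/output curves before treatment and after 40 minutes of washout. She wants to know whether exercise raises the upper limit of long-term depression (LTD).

In dorsal CA1 of adult rats, the EC50 for DHPG-induced LTD is around 120 µM, so 100 µM yields roughly half the attainable depression.

**1. Can her recordings reveal the upper limit?**

They cannot. Midway up the curve, extra LTD in runners could reflect either greater sensitivity or greater capacity.

**2. What should she apply instead?**

She needs about 1 mM, with 3 mM to verify the plateau. Ideally, separate slices also receive vehicle, 10, 30, 100 and 300 µM. Support for this range is limited, and millimolar selectivity is unproven, so she should check for steady fibre volleys and blockade by combined mGlu1 and mGlu5 antagonists.

**3. How should she compare the groups?**

From plots of EPSP slope against volley amplitude, she calculates LTD (%) = 100 × (1 − gradient after / gradient before). She fits LTD = maximum × C^h / (EC50^h + C^h) across concentrations C, leaving h free. Separate extra sum-of-squares F tests compare maxima and EC50 values. A maximum counts only when it is tightly estimated and 1 and 3 mM give similar depression.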